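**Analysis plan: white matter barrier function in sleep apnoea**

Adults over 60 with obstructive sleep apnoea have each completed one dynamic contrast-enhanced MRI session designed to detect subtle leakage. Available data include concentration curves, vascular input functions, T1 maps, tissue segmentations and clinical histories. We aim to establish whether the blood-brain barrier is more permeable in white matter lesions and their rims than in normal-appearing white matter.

We will present every regional contrast in the Patlak slope (PS) both before and after adjustment for plasma volume (vp), alongside vp itself. PS approximates permeability multiplied by vessel surface, so a simple comparison could mistake richer vasculature for a weaker barrier.

**Preparation.** Lesion voxels with T1 above 4000 ms or cerebrospinal fluid probability above 0.05 will be excluded. PS and vp will be fitted to each participant's region-averaged curves.

**Description.** Both parameters will be compared across regions. Because laboratories obtain mixed results for lesion vp, rim vp and rim PS, we will determine each direction here. Scatterplots of PS against vp will be inspected for overlap, linearity and similar slopes.

**Primary analysis.** We will fit `mmrm(PS ~ region + us(region | id), data = d)` and `mmrm(PS ~ region + vp + us(region | id), data = d)`. One table will hold both sets of contrasts and the vp effect, with confidence intervals.

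**Interpretation.** Unadjusted contrasts will describe leakage per volume of tissue. An increase that persists will be considered suggestive of higher permeability. One that disappears will not exclude it, because vp does not measure surface. Lesions can contain fewer, wider vessels, which enclose more plasma per unit surface, so adjustment may remove a real effect.

**Sensitivity analyses.**

1. We will separate vp into participant means and regional deviations.
2. We will add age, sex and vascular risk factors.
3. From voxel distances to cortex and ventricle, we will calculate d_cortex / (d_cortex + d_ventricle), form three equal-volume bands of normal white matter, and compare lesions at similar depth. Both parameters can rise near the ventricles.
4. We will repeat the fitting with extended Tofts to see whether their coupling depends on the model.

**Limits.** Estimates of vp are noisy, and adjustment establishes neither barrier integrity nor vessel growth. Estimating permeability would require dividing PS by a separate surface measurement.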